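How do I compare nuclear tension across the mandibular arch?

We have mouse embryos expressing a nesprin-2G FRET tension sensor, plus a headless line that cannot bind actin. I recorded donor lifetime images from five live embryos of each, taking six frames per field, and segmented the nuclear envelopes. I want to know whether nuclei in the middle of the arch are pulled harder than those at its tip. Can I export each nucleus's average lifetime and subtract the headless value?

Best answer: Load lowers FRET and lengthens the donor lifetime, so a headless control usually reads shorter than its sensor, even in embryos. However, the order can be reversed for nesprin-2G and NEMP1 in mouse embryos, and your subtraction would then give negative tension. The evidence is limited and the cause unproven, so test your own baseline.

First get clean lifetimes, because an exported average includes fast autofluorescence and reads too short.

1. Fit each whole field to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with a measured or fitted Gaussian instrument response, by Poisson maximum likelihood. Use one exponential if a second is unsupported.
2. Pool each envelope's six frames, giving up faster dynamics.
3. One nucleus rarely supports two free lifetimes, so fix τauto and the response at the field's values. Fit A, B and τsignal, and report only τsignal.
4. Scan the window's end point and cut it by one automatic goodness-of-fit rule, before late background inflates the lifetime.

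Then find out what your references mean.

1. Image a donor-only construct, which should read longest. It gives E = 1 − τ(sensor)/τ(donor-only), defining zero FRET while leaving zero force unknown.
2. Confirm that the headless protein localises like the sensor, then compare their means. Equal spreads are compatible with a working sensor.
3. Measure the control in both middle and tip. A shift shared with the sensor suggests an artefact.
4. Inhibit Rho-kinase, which should shorten the sensor's lifetime relative to vehicle. Also stretch the tissue, testing mean and variance, since the distribution may only broaden.

Accept the headless baseline if it is correctly localised, regionally stable and shorter than the sensor, and relaxation moves the sensor at least partway towards it. A longer control proves neither compression nor failure. Either way, report middle versus tip within the full-length sensor as relative tension, with embryos as replicates.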